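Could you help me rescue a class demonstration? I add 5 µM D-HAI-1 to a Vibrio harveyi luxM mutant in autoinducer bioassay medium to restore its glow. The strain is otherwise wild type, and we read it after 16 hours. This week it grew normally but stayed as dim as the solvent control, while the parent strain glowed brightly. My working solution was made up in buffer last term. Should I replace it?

Most people would try fresh HAI-1 first, and that is the right move here.

Dim wells can wrongly implicate a reagent when HAI-1 is the only signal present, as in a freshly diluted luxM luxS mutant. The other receptors then keep phosphorylating the shared relay and suppress light even with good HAI-1. Your strain retains both luxS and cqsA, however, and has had 16 hours to supply its own signals. HAI-1 is the one missing input, so adding it should restore strong light. Its lactone ring can also hydrolyze during storage in buffer.

Prepare a fresh solution from dry D-HAI-1. Set up replicate mutant cultures with solvent, 5 µM old stock and 5 µM fresh stock, alongside the parent. After 16 hours, subtract the medium blank from each light reading and divide by optical density.

If only the fresh stock restores light, discard the old one. If neither does, restreak the mutant from the freezer. Response sizes vary among laboratories, so check the brightness yourself before class.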